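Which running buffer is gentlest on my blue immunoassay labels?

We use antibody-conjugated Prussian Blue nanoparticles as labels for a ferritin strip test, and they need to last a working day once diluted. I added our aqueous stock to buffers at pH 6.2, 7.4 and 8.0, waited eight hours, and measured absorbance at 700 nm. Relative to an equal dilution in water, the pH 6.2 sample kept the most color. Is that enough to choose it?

That ranking could make you reject a buffer in which the labels survive perfectly well. Prussian Blue absorbance depends on pH even when nothing decomposes. Going from water to pH 7.4 reversibly blue-shifts the band and lowers it by around 20% in seconds. A smaller step is expected at pH 6.2, giving that buffer a head start.

Repeat the run with a separate reference for every buffer and replicate. Blank with particle-free buffer at your working temperature, add the stock to that same buffer, mix, and read within a minute. Read again over the eight hours, confirming that the pH stays put. Keeping 700 nm throughout is fine. Rank the buffers by 100 × A(eight hours) / A(just mixed), with both values blank-corrected.

Your antibody coating may change the size of the step. To check its cause, return a freshly mixed aliquot to the stock's pH and correct for the added volume. A recovered spectrum supports a reversible shift, while a shortfall suggests real loss. Avoid stopping near pH 5, where protein-coated particles may aggregate and scatter light.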